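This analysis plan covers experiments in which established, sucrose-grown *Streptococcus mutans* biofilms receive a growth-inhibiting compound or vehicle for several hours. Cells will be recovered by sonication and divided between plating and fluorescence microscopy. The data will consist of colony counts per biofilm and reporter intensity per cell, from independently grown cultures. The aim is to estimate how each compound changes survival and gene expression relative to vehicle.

Sonication time will be fixed beforehand using whichever condition is hardest to disperse. Stressors such as caffeine and xylitol can strengthen a biofilm within four hours, apparently because the induced lectin GbpC links cells to existing glucans. A routine validated on vehicle alone can therefore leave large aggregates in treated samples. These are expected to exaggerate killing, since each gives one colony, and excluding them from images may understate induction.

**Pilot.** Biofilms from every arm will receive 4, 8, 12 or 16 cycles of 10 seconds on and 10 seconds off. Initial settings will be full amplitude in an ice-cold cup horn, with a 5 mm disk in 750 µl of buffered saline.

**Scoring.** At least three transmitted-light fields will be imaged per sample. The aggregated fraction is the area of objects larger than a cell pair divided by total cell area. Because area understates thick clumps, their presence will also be noted.

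**Selection.** The shortest routine that reduces the most resistant arm to single cells and pairs will be applied to all arms, including vehicle. Twelve cycles is the provisional choice, subject to calibration on our instrument.

**Acceptance.** Aggregated fractions must be similarly low across arms. Vehicle samples must show no loss of viability or fluorescence relative to the shortest routine that disperses them. If either check fails, the settings will be revised before collecting outcomes.

**Outcomes.** Log colony counts and mean cell fluorescence will be compared with vehicle, using the independent culture as the replicate. Aggregated fractions will accompany each estimate. Cohesion will be assessed on separate biofilms by scoring aggregates after the mild routine that just disperses vehicle samples.

**Limitations.** Evidence for sonication resistance is qualitative and comes from one strain background in vitro, and the resulting biases are inferred. The pilot will be repeated whenever strain, dose or biofilm age changes.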